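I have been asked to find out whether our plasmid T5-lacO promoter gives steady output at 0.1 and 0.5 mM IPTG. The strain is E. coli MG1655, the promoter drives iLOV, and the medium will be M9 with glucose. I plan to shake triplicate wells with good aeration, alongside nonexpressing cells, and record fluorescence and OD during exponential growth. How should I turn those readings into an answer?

Can I just divide by OD? That would mislead me with EcFbFP or PpFbFP. Under this strong promoter in minimal medium, their fluorescence/OD falls through exponential growth, especially on glycerol, and I would need to change reporters. But this plasmid already carries iLOV, which stays nearly constant and follows YFP across a broad IPTG range in just these aerated conditions. The ordinary calculation is right. I will divide fluorescence by OD, subtract the same ratio for the nonexpressing cells, and read the trend directly at each dose.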